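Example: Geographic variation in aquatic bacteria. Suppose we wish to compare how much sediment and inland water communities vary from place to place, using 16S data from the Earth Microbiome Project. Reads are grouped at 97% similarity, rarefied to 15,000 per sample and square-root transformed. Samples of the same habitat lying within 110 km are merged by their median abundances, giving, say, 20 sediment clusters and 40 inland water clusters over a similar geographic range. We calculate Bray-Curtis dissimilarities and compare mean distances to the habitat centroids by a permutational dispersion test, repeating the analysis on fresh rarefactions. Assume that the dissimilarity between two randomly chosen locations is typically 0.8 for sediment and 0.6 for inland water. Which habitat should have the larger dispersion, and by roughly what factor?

Distance to a centroid follows from the pairwise dissimilarities. For n locations separated by a typical dissimilarity d, the root-mean-square distance to their centroid is about d × √((n − 1)/2n). This gives roughly 0.55 for 20 sediment clusters at 0.8 and 0.42 for 40 inland water clusters at 0.6. Mean distances will be similar unless the clusters are very unevenly spread.

Suppose the ranking proved wrong although every fresh rarefaction agreed. Rarefaction only redraws reads, so it cannot reveal a bias caused by having twice as many water clusters. Such a bias exists, because a centroid fitted to few points lies slightly too close to them. However, it shrinks the distances by only about 2.5% for 20 clusters and 1.3% for 40. Erasing the difference would require sediment to lose 25% relative to water, about twenty times the actual effect. Extra locations increase the total number of taxa found, but they do not increase the expected dissimilarity between two locations.

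Median merging would also be invisible to repeated rarefaction. It removes taxa absent from most samples in a cluster, so heavily sampled clusters can have thinner profiles than those represented by one sample. To reverse the ranking, this would have to act very differently in the two habitats and close a dissimilarity gap of 0.2. Nothing given suggests such an imbalance, and if 0.8 and 0.6 describe the merged locations, the effect is already included.

Sediment should therefore have the larger dispersion, by a factor of about 1.3, with mean distances to the centroid near 0.55 and 0.42. The unequal cluster counts merely reduce the ratio from 1.33 to about 1.32.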